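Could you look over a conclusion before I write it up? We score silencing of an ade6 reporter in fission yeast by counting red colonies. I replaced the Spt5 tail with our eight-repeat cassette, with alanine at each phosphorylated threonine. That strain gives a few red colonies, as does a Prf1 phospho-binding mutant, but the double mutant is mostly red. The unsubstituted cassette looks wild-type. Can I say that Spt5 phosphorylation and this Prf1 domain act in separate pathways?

Remake the double mutant with all eighteen native repeats before you assign pathways. Have the array synthesized with every site substituted, and integrate it at the endogenous locus.

Your present strain is a triple mutant, because it also lacks ten repeats. That loss can turn epistasis into strong synergy even when the cassette control looks normal and the alanine mutant alone behaves alike at both lengths.

Score all eight combinations of length, site and Prf1 genotype in biological replicates. The unsubstituted cassette with mutant Prf1 will show whether shortening alone drives the interaction. At each length, call the single-mutant frequencies a and b. With negligible background, independence predicts a + b − ab, and epistasis predicts about the larger of the two. Report uncertainty, since these predictions lie close together when red colonies are rare.

Write your conclusion from the eighteen-repeat strains. Epistasis there supports a shared pathway, with length buffering the combined defect. If synergy persists, separate contributions become more plausible, although two partial defects in one pathway can also synergize.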